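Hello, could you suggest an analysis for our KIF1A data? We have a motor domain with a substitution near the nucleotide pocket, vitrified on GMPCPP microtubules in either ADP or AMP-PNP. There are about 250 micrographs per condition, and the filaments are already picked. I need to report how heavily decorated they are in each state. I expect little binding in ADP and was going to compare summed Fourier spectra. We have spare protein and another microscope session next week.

I suggest measuring the amount of motor and its order separately, since either your substitution or the nucleotide could change how firmly the head is oriented. For occupancy f and root-mean-square axial displacement σ in ångströms, the 80 Å intensity is approximately proportional to f² × exp(−4π²σ²/80²). Just 10 Å of play nearly halves it without a single motor leaving, and a ratio to the 40 Å line inherits that error.

First, use next week's session for undecorated microtubules and several saturated wild-type preparations, reproducing your imaging conditions.

Second, review your picks. Remove damaged filaments, log the fraction removed, and note any ragged fringe, which suggests disordered heads.

Third, make aligned real-space sums from all remaining segments, however bare they seem. Compare the region beyond the wall with both references.

Fourth, make the measurement your report should rest on. Within matched defocus and protofilament groups, average the sums axially and put their tubulin walls on one scale. Total the outer density, M, across the whole zone a swinging head could reach. Coverage is C = (M − M_bare)/(M_saturated − M_bare). Peak height or periodic contrast would penalize motion all over again.

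Fifth, add up the power spectra as you intended and judge the 80 Å line against the references.

Sixth, let the variation among saturated preparations define a passing C, and bootstrap whole micrographs for uncertainty. Report high density as ordered decoration if the line is strong and disordered decoration if it is weak. Reserve "sparse" for conditions where density is low as well.

Finally, run co-sedimentation on discordant or doubtful conditions, using the same buffer and nucleotide and a motor-only control. Keep an open mind about ADP, because mutations can uncouple affinity from nucleotide state.

Please treat C as provisional until your controls support it. It has not been validated and can overlook highly mobile heads. Expect limited resolution from any disordered state.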